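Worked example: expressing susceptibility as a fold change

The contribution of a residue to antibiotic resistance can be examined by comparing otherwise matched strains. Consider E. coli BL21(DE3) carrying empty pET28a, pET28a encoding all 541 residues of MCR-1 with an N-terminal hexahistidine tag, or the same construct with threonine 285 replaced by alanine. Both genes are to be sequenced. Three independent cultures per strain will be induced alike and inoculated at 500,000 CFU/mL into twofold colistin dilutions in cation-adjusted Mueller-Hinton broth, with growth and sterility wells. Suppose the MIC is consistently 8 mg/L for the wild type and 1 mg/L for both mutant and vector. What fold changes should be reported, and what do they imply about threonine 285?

The empty vector sets the baseline, so each MIC is best expressed relative to its 1 mg/L. The gap from 1 to 8 mg/L spans three doubling dilutions, comfortably beyond the usual one-dilution variation of broth microdilution.

One possible concern is the histidine tag, which sits next to MCR-1's N-terminal membrane anchor and could impair insertion or activity. To spoil the comparison, it would have to leave the wild type nearly inactive or affect the mutant selectively. An MIC of 8 mg/L shows that the tagged enzyme works, and both constructs carry the same tag, far from residue 285 in the periplasmic domain. It might shift the absolute MIC, but it is an implausible cause of the difference.

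The substitution could also reduce the amount of folded protein. That would require a severe loss to erase resistance entirely, whereas removing the hydroxyl that accepts phosphoethanolamine during catalysis explains the result directly. An anti-His blot of membrane fractions would support a mechanistic claim, but the fold changes do not depend on it.

Report an eightfold increase in colistin MIC for wild-type MCR-1 over vector, and a ratio of one, meaning no change, for T285A. Equivalently, the mutation lowers the MIC eightfold relative to wild type. Threonine 285 is therefore required for detectable MCR-1-mediated resistance under these conditions. This is consistent with its role as the catalytic nucleophile, although MICs alone neither prove that role nor exclude slight residual activity.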